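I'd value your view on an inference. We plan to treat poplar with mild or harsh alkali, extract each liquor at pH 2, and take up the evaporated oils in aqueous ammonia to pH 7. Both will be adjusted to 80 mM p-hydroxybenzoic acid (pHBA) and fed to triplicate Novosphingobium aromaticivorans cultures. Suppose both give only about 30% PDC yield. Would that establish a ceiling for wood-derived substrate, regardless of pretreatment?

Both arms pass through the same final step, in which a broad acid fraction is converted to salts. Agreement between them can't reveal a handicap imposed there. Such a step adds cations for unwanted acids as well as the wanted one, so quite different starting materials may end up similarly inhibitory.

With poplar, the oil can require roughly four ammonium ions for each pHBA, where pure material requires one. Other acids are probably responsible, though they haven't been identified and could be toxic in their own right. Both feeds might drive the cultures far past 100 mM ammonium, where conversion begins to drop. You would be declaring a ceiling for a substrate that can convert almost completely in a cleaner, weaker feed.

Extract both liquors at pH 5.5, using two equal volumes of ethyl acetate, and measure recovery for each. Back-extract with plain water, evaporate to about 75 mM pHBA and neutralize with ammonium hydroxide. Use 45 mM feeds, added gradually so that reactor pHBA stays under 20 mM. Report the ammonium-to-pHBA ratio beside each yield, and repurify any feed well above 1 before comparing pretreatments.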